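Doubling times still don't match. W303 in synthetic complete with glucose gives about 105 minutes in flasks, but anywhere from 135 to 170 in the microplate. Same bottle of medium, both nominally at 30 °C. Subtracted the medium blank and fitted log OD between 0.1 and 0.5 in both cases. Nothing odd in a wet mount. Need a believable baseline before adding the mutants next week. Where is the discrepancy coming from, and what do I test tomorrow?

My best bet is the fitting window. With the shorter light path, plate OD 0.1 to 0.5 could mean cuvette OD 0.2 to 1.0 or higher, so I'm probably including slowing growth. I'll first refit the existing curves at 0.03 to 0.15.

Tomorrow I'll calibrate the instruments with a dilution series, then split one exponential culture between flask and plate at cuvette OD 0.05, with 200 µL per well. Uneven settling is the next suspect, since very thin, unshaken starts form separate microcolonies that distort OD, and simple shaking can clump cells. I'll check the well bottoms for patches or mounds and pipette-mix spare wells to see whether OD jumps, shaking only if it keeps cells suspended. I'll also prewarm the plate, fill the perimeter with water and probe a dummy well, in case it runs cool.

If the plate stays slower but repeats within about 5 to 10%, I'll use that baseline, with W303 beside the mutants on every plate.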